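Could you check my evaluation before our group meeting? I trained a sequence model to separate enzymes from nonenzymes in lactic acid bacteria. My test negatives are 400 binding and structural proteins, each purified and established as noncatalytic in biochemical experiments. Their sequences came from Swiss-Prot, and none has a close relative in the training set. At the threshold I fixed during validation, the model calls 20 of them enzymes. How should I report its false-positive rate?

Report 20 out of 400, or 5%, as the false-positive rate, and attach a confidence interval. The ordinary calculation suits your panel.

That calculation becomes misleading when proteins count as negatives merely because their records lack an EC number and a catalytic-activity annotation. Even richly annotated entries can pass that filter while describing catalysis in another field, so a model gets penalized for recognizing real enzymes. Such negatives need to be graded by their remaining annotations, with predictions compared across the grades. Yours were established as noncatalytic at the bench, and Swiss-Prot supplied only their sequences. You can skip that audit and proceed as follows.

1. Keep the threshold you chose during validation. Moving it now that you have seen the test calls would make the estimate optimistic.
2. Divide the false positives by all tested negatives. This gives 20/(20 + 380) = 5%, which corresponds to a specificity of 95%.
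3. Give the 95% Wilson interval, which is about 3.3% to 7.6%. It assumes independent observations, so if many panel members are related to one another, bootstrap whole sequence clusters instead.
4. Treat the 20 calls as model errors, and look for shared folds or families that might guide later development. If you revise the model in response, evaluate it on fresh proteins.
5. Report recall on held-out enzymes at the same threshold, since a model can achieve few false positives simply by flagging very little.
6. Describe how the panel was chosen and verified. The estimate applies to proteins resembling these binding and structural proteins, and it may differ across a whole proteome.

For your slide, you can say that the model misclassified 5% of 400 experimentally verified nonenzymes at a threshold fixed in advance.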